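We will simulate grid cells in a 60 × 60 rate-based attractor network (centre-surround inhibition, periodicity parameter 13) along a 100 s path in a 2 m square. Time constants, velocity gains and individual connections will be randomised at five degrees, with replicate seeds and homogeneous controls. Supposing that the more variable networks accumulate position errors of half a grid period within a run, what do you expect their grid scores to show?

A grid score measures the sixfold symmetry of the autocorrelogram of a rate map accumulated over the whole run. High scores require a neuron's fields to stay on one lattice as the path returns to each region.

One question is whether position error need affect the score at all. A constant offset would only shift the lattice, and a uniform gain error would only rescale it, leaving its symmetry intact. Here, however, the errors build up during the run, and randomised connections and gains make the pattern move unevenly across the sheet. Early and late visits will therefore disagree. Half a period is enough to put late firing between the original fields, which smears or displaces peaks and distorts the autocorrelogram. The homogeneous controls share the arena and run length, so limited sampling should not favour either group.

The more variable networks should thus have lower grid scores than the controls, generally falling as drift increases. Some hexagonal structure may survive, because much of each map is collected before the error reaches its full size.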